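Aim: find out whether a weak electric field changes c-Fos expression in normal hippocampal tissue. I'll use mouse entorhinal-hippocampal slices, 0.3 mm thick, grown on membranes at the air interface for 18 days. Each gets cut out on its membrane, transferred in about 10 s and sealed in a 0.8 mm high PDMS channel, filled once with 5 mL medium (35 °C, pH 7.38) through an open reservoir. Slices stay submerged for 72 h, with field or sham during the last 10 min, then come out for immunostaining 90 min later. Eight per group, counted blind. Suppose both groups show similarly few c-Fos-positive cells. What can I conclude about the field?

A false negative would arise if both groups had lost the ability to induce c-Fos. Sham slices would conceal this, because healthy resting tissue and dying tissue can both show few positive cells.

The 10 s transfer is an unlikely cause, and any handling-induced c-Fos would subside within hours. The 72 h submersion is much more serious. Slices adapted to a thin fluid film now lie under as much as 0.5 mm of stagnant medium. Diffusion across that layer supplies roughly 0.2 to 0.3 mmol oxygen per litre of tissue per minute, against a likely demand of around 1. PDMS passes oxygen but does not remove this liquid barrier, and the unstirred reservoir does little to replenish the channel or clear acid. Three days will probably leave the slices hypoxic, synaptically depressed and partly dead.

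The result therefore supports no conclusion about the field's effect on normal hippocampus. The slices should stay at the interface until just before exposure and return there for the 90 min wait, or be perfused with oxygenated medium. A null becomes informative once identically handled slices show low propidium iodide uptake and strong c-Fos induction by bicuculline.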